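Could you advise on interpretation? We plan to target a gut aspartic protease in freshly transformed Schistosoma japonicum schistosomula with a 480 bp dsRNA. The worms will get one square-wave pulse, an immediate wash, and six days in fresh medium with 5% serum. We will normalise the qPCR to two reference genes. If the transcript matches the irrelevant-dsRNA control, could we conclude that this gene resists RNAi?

Your negative result would rest on an exposure lasting only minutes. Methods that force a substance into an animal often leave it bathing in that substance too, and their reputation may owe more to the bath. A version without the bath can fail even against a susceptible target.

Your wash removes that second opportunity, so you could label a gene resistant when little dsRNA had reached it. In newly transformed S. mansoni, a pulse followed by washing lowers gut transcripts by just 0–15%, and tegument transcripts by about half. Soaking alone lowers both by roughly 75% or more, probably because the worms begin swallowing dsRNA very early. Findings differ between laboratories, and for your species this is only a suspicion.

Before concluding anything, split one batch four ways: soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Pair each with irrelevant dsRNA. For the soaks, start at 30 µg/ml for six days and watch survival. Strong silencing in soaked worms alone would put the blame on delivery. If every arm fails, show that a known susceptible gene responds before calling yours resistant.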